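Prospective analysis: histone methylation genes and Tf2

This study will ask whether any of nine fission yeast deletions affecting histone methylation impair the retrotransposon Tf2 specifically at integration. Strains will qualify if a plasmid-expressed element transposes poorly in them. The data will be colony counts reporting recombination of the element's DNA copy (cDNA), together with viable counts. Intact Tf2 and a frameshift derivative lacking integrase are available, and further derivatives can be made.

**Rationale.** We will construct an integrase active-site mutant before classifying any deletion. In plasmid assays of the related element Tf1 in fission yeast, recombination falls to about half without integrase but only to about two-thirds with stable, catalytically dead integrase. Whether Tf2 shares this difference is unsettled. If it does, a frameshift reference would admit hosts that recombine less than a catalytic block explains.

**Calibration.** Intact, frameshift and active-site elements will be assayed together in the parental host. They will carry an identical reporter, and each will be represented by at least three independent isolates. Both defective elements must transpose at background level. The active-site element must also produce normal integrase levels, or we will replace it.

**Outcome.** Cultures will be induced in liquid, starting with the four days used for Tf1. We will divide dilution-corrected recombinant counts by viable counts and express each frequency relative to intact Tf2 in the parent. Patch growth will not be scored, because it is too coarse for differences of this size.

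**Choice of reference.** If the active-site mutant reproducibly exceeds the frameshift, it will define the baseline. If the two match, we will retain the frameshift. The cutoff will come from the scatter of our Tf2 replicates and will be fixed before deletion scores are examined.

**Expression.** All nine deletions will be immunoblotted for integrase and the structural protein Gag, since adequate recombination does not demonstrate adequate expression. A reduction of twofold or more in either protein will remove a strain from the integration-specific group.

**Classification.** Deletions below the cutoff will remain unassigned until their cDNA has been measured, as the score alone cannot establish an earlier block. Those meeting both the recombination and protein criteria will be reported as candidates for integration-specific defects and taken forward.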